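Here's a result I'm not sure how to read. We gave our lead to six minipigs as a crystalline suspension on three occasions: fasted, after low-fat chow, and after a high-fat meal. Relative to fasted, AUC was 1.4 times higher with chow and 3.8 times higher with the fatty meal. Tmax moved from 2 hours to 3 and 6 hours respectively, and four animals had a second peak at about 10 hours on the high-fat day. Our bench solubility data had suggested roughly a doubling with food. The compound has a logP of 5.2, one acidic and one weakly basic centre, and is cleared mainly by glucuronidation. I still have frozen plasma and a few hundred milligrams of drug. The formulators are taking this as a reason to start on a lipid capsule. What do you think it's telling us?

It most likely means absorption is solubility-limited and dietary fat helps dissolve the drug. Standard bench media contain little or no digested fat, so they can underpredict this. The second peak could be delayed gastric emptying, common in minipigs, or glucuronide recycling through bile, especially if it followed feeding. Lymphatic uptake is less likely.

Measure solubility in long-chain triglyceride and in fed medium with oleic acid and monoolein, at pH 5 and 6.5. If the pKa values make it a zwitterion, also try fasted medium with 0.53 mg/mL oleic acid, which may lower solubility there and widen the predicted food effect. Assay the plasma for glucuronide, keeping it cold and acidified, and compare terminal slopes. A longer fed tail would fit recycling, though confirmation needs IV dosing.

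The lipid capsule is reasonable, provided the dose dissolves in the fill. Test a prototype fasted and fed in the same pigs, and switch to an amorphous dispersion if loading is too low.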